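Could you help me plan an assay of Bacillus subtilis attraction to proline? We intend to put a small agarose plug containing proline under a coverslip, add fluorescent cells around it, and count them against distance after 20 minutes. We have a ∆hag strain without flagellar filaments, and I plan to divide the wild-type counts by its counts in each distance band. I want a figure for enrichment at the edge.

Build that figure on swimming controls. In shallow chambers, non-swimming E. coli ∆fliC cells are missing from the zone beside an agarose plug at 20 minutes. That isn't established for Bacillus, but if your ∆hag cells do likewise, you would divide by almost nothing and greatly exaggerate attraction.

Start with three chambers, matched for strain background and loading density: wild type with a proline plug, wild type with a buffer-only plug, and a swimming mutant unable to sense proline with a proline plug. In each distance band, divide the first chamber's density by the second's. The third tests whether accumulation requires sensing proline.

To see how your non-swimmers behave, put ∆hag and its parent around separate buffer-only plugs. Image immediately and at 20 minutes, focusing from floor to ceiling to locate the real gel edge and any cells outside your usual plane. Measure any empty zone, leave it out of fluorescence ratios, and don't call it repulsion.

Report edge enrichment relative to the swimming wild type at the buffer plug.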